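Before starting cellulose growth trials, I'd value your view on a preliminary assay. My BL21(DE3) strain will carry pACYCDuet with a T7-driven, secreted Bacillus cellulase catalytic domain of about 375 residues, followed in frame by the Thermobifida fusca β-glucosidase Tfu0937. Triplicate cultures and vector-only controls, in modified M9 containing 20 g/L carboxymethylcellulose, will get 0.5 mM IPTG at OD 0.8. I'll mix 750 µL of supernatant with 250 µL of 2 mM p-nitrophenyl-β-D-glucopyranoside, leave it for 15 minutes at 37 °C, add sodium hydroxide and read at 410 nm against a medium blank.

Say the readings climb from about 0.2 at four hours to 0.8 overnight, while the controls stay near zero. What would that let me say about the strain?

Before induction, a BL21(DE3) cell cannot live on carboxymethylcellulose, so reaching OD 0.8, particularly in the controls, requires another carbon source in the modified M9. Once IPTG arrives, the cell makes a large fusion protein rapidly, and overnight some cells will leak or lyse. Roughly a percent of a strongly expressing culture could release measurable enzyme. That limits claims about the export route, although enzyme released either way can reach cellulose.

In the assay, the enzyme meets 0.5 mM substrate until alkali stops it. An absorbance of 0.8 represents roughly 45 µM nitrophenol with a 1 cm path, or about a tenth of the substrate before correcting for the alkali volume, so exhaustion is unlikely. The near-zero controls exclude appreciable host activity or spontaneous hydrolysis. This substrate reports on Tfu0937, whether or not the cellulase remains attached and active.

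The readings would show that the strain makes active β-glucosidase that accumulates in the medium, rising roughly fourfold per volume, which justifies starting growth trials. Claiming true secretion would additionally require a cytoplasmic marker to measure lysis, and claiming cellulase activity would require showing carboxymethylcellulose hydrolysis.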